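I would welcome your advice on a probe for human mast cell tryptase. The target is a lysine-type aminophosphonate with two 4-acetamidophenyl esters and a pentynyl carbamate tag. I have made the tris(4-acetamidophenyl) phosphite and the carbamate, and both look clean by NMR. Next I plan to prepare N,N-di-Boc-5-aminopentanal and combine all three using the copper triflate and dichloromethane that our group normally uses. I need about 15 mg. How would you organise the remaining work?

I would replace both the aldehyde and the catalyst system, and the aldehyde matters most. Two Boc groups leave you with 5% or less, perhaps because one comes off under the Lewis acid. With 5-azidopentanal, lysine condensations reach roughly 60–70%.

Heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. Extract into ether and wash away inorganic azide before using dichloromethane, acid or copper. Work small behind a shield and never distil these potentially explosive azides. Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature.

For your acetamidophenyl phosphite, condense using boron trifluoride etherate in acetonitrile for 16 hours at room temperature. Then stir the product with polymer-supported triphenylphosphine in THF for about 72 hours, with water for hydrolysis, and filter.

The yield estimate has little precedent behind it and excludes the reduction, so pilot both steps. Convert your 15 mg to moles and divide by the product of the fractional yields. Check azide loss by infrared, and the alkyne and both esters by NMR and mass spectrometry.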